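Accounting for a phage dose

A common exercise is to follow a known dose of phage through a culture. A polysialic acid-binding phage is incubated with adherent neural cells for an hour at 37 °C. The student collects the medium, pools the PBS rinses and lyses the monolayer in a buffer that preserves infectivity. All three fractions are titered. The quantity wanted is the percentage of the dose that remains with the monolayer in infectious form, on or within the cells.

Hastily labeling this percentage "internalized" would overstate entry, because attached phage also forms plaques. Measuring entry requires repeated displacement with soluble polysialic acid, washing and subtraction of a matched unlysed titer, since acid and proteases can leave infectious phage outside.

Here, however, the requested quantity includes both locations. Attached particles belong in the answer, so ordinary rinsing and lysis are correct. Calculate 100 × total lysate PFU/input PFU and report it as cell-associated infectious phage. Check recovery by comparing the sum of all three fractions with the dose.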